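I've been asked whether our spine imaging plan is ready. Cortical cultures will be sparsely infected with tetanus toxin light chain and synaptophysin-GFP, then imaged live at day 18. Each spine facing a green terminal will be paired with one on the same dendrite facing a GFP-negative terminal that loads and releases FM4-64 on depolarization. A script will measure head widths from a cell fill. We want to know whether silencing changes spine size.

Biased outlining of spines is the obvious worry, but a script does the measuring.

I'm more interested in the use of a visibility limit to sort cases. Weak positives fall below such limits and get filed as negatives. Since the toxin is an enzyme, it can stop release in terminals with no visible GFP. Counting those as active would pull my difference toward zero, which is the usual reason for taking controls from reporter-only sister cultures.

For that to happen, though, a silenced terminal has to be able to qualify as a control. Can it here? Every control must take up and release dye on stimulation, and a silenced terminal fails that test whatever its color. Activity is therefore established directly, one terminal at a time. The neighbors are valid controls, and I'll run the paired comparison as written.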